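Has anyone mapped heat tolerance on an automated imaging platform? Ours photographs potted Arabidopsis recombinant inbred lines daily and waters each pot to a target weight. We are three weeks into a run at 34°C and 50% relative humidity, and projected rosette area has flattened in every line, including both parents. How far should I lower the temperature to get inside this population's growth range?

You may already be inside it. Rerun at 34°C with relative humidity held at 80% or more, which can support vegetative growth up to about 36°C. Watering to weight keeps the soil moist, but your air probably pulls water from the leaves faster than roots can replace it. Those flat curves therefore don't establish a genetic limit. Humidify the growing and imaging areas, and log temperature and humidity among the rosettes. The 80% figure is only a rule of thumb, so first compare the parents at both humidities.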